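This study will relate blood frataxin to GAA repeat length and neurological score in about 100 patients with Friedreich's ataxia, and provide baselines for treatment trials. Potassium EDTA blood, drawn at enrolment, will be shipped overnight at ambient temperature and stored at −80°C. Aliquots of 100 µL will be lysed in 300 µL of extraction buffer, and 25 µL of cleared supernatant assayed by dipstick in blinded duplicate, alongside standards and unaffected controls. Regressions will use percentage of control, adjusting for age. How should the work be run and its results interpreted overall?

Run the study as designed, and treat each patient's enrolment value as a usable baseline. Average the blinded duplicates, read them within the linear range of the standards, and express them as a percentage of the control mean. Expect most patients to fall well below controls, with lower frataxin accompanying longer repeats, particularly on the shorter GAA allele, and worse neurological scores after adjustment for age. Report slopes with confidence intervals, and analyse point-mutation carriers separately, because repeat length does not describe their second allele.

The day of the draw would matter only if frataxin fluctuated by an amount comparable to the differences between patients or the effect of a treatment. That is unlikely. Its level is set mainly by an inherited expansion that persistently represses transcription. Much of the protein in whole blood also resides in red cells, which circulate for roughly four months, so one sample averages over many weeks of production. The small remaining variation is unrelated to repeat length and would slightly weaken the correlations without creating them. In a randomised trial, it would affect both arms alike. One draw per patient is therefore sufficient.

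An inverse relationship with repeat length will support blood frataxin as a measure of the underlying defect. The relationship with neurological score will probably be looser, since disability also reflects years of accumulated damage. Subsequent trials can compare changes from these baselines between treated and placebo groups.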